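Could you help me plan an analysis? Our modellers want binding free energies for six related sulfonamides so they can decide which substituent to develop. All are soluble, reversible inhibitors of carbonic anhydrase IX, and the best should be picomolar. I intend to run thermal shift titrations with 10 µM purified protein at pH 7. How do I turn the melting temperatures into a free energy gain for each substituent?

Those energies depend on getting the tightest Kd values right. Some picomolar sulfonamides raise this protein's Tm only until 1:1, where the equilibrium model expects it to keep climbing. Fitting every point then makes them look weaker, so you could discard your best substituent. Here is what I would do.

1. Cover 0–200 µM ligand in 1.5-fold or twofold steps, including a 10 µM point. Hold solvent constant, heat at 1 °C/min and include a weaker reversible binder.

2. Examine the shapes. Fit normally wherever Tm keeps rising as predicted, even after a jump near 1:1. If precipitation flattens a curve well above 1:1, fit its soluble range. If the weaker binder flattens along with your compounds, troubleshoot the assay.

3. Where only your compound goes flat at 1:1, make the standard ligand-depletion model pass through the ligand-free Tm and the 10 µM point. Leave the rest of the plateau out, and regard this Kd as provisional, since plateau height might not reflect affinity.

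4. Weaken binding until the complete curve follows the model, starting with pH 5. Fit using the ligand-free Tm measured at that pH.

5. For each condition, at the same reference temperature, calculate intrinsic Kd = observed Kd × fL × fP. The deprotonated sulfonamide fraction is fL = 1/(1 + 10^(ligand pKa − pH)). The protonated zinc-bound water fraction is fP = 1/(1 + 10^(pH − zinc-bound water pKa)).

6. Accept the estimate if the two intrinsic values lie within about twofold. That supports the number without explaining the plateau. If they diverge, or the curve stays flat, measure that compound by an independent method.

Finally, calculate ΔΔG = RT ln(Kd of analogue/Kd of parent) from the accepted intrinsic values. Twofold is about 1.8 kJ/mol at 37 °C, so treat smaller gaps as ties and develop the substituents with clearly larger gains.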